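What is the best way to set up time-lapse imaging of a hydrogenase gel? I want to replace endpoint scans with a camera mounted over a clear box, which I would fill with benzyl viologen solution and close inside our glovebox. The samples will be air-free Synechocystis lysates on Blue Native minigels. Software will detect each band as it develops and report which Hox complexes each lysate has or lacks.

Give the box gas ports, so that you can flush it with 100% H2 at a safely vented station and seal it. Closed in the glovebox, it holds only chamber gas, in which benzyl viologen can miss the major Hox band near 210 kDa. Your software would then report that complex as lacking. Film separate strips under pure hydrogen with 1 mM methyl viologen and 1 mM benzyl viologen. To test the gas, film another benzyl viologen strip in glovebox atmosphere, keeping lysate, loading and duration identical. Score absences from the pure-hydrogen recordings.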